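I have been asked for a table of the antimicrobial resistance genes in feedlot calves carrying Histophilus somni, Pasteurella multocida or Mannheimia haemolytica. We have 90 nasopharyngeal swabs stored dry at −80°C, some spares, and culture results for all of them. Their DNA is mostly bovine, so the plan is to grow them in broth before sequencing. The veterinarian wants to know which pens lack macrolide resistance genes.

I can only report a gene as missing if its possible carriers were sequenced deeply, and that depends on when I harvest. Total 16S may level off around 10 hours, while H. somni and P. multocida can climb until about 14. Stopping early could make a pen look clean. I will keep H. somni on the list, since it can grow from swabs in aerated broth despite its usual need for CO₂ and supplements.

Those timings have little evidence behind them, so the spares go first. I will stir known positives and negatives individually in 14 mL of brain heart infusion with 1% glucose at 35°C under breathable seals, pelleting 1 mL at 0, 8, 10, 12, 14 and 16 hours. Then I will plot each species' qPCR signal by culture status and take the hour when the targets are jointly highest in positives and clear of negatives.

After sequencing, I will divide each species' assigned bases by its genome size. Where coverage is only a few fold, I will mark missing genes as inconclusive.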